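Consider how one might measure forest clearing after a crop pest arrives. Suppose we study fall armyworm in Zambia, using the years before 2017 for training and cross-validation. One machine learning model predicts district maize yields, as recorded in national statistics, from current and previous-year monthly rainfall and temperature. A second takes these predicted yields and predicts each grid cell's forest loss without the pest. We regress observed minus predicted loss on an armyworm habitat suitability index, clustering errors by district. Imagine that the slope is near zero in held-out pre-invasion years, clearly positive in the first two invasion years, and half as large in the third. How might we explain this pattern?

The counterfactual is driven by weather and trained before the invasion, so it estimates the clearing expected without armyworm. Because the second model uses predicted yields, actual pest damage cannot leak into that baseline. A positive slope therefore means that places better suited to the pest lost more forest, relative to expectation, than less suitable places.

Could suitability simply mark warm farming areas where the model always underpredicts clearing? If so, the slope should also be positive in the held-out years before the invasion, and it is near zero. A rival cause would have to begin with the pest and follow its habitat, which is possible but much more demanding.

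The direction also makes economic sense. Households that depend on maize and lose part of the harvest can compensate by opening new fields or selling charcoal, both of which remove trees. That pressure should ease as farmers learn to spot infestations and obtain insecticides, or as natural enemies respond. The slope alone cannot separate these routes, and as the pest spreads into less suitable areas, the contrast could also narrow.

The best explanation is that armyworm damage pushed farmers to clear extra forest in the first two years, with a weaker effect in the third, plausibly because they were adapting.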